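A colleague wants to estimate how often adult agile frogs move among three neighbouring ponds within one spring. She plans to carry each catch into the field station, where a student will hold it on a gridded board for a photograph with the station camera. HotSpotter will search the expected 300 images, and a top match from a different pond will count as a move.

These movement records arise whenever the software pairs two pictures, so a wrong pairing can invent or hide a journey. Dry photographs misrank roughly 5–20% of recaptures, whereas frogs held underwater almost always match correctly. My bet is that water helps by erasing skin shadows, and I have a suspicion the grid would add errors too. She should swap the board for a plain basin of shallow, clean water and photograph each frog briefly submerged, back upwards, while the student gently draws its ankles back into one pose to keep the leg markings comparable.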